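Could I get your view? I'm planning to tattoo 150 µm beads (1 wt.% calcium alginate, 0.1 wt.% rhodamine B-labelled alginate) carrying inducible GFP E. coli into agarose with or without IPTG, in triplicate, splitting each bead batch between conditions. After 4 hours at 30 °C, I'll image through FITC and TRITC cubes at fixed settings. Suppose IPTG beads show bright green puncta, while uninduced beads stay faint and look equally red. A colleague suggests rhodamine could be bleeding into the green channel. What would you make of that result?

Let's ask what the green channel actually counts. It records anything excited at roughly 470 to 490 nm that emits at roughly 510 to 550 nm. GFP fits that well. Rhodamine B absorbs weakly there and emits mostly around 580 nm, so a bandpass FITC cube passes little of it, while a long-pass cube passes more. Our colleague's mechanism is real, and it may account for some of the faint glow.

Now let's imagine that no GFP was induced at all. Both sets of beads come from the same batch, look equally red and are imaged at the same settings, so they would leak equally into green. We would see two equally faint sets. To explain our result, rhodamine would have to leak far more in the IPTG beads without looking any redder, and IPTG, a nonfluorescent sugar analogue, gives it no plausible way to do that. The uninduced beads put a ceiling on bleed-through, and that ceiling is faint. The shape agrees too, since labelled alginate should light up the whole bead, whereas cells and microcolonies make puncta.

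Could something else give or hide the signal? Agarose and the cells have some autofluorescence, but that is also shared between conditions. Rhodamine can absorb a little green emission, but over a 150 µm bead the loss should be small, and it would dim the signal in both groups.

So we should read this as IPTG-induced GFP expression by bacteria in the tattooed beads. The faint uninduced signal is probably some mixture of leaky expression, autofluorescence and bleed-through. If we want a fold induction, cell-free labelled beads imaged at the same settings will give us the rhodamine background to subtract, but the conclusion that induction worked already stands.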